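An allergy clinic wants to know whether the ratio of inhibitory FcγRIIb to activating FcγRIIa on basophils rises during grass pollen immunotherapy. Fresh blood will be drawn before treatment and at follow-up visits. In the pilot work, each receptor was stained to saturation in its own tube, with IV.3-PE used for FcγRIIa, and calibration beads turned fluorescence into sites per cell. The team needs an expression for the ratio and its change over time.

Cover FcγRIIb with unlabeled 2B6 in every tube that supplies the denominator. The need follows from what IV.3 binds.

Let A and B be the FcγRIIa and FcγRIIb sites. Saturating IV.3 occupies all of A and a fraction f of B, so the observed ratio is

R = B / (A + fB).

As B grows, R flattens toward 1/f. With a true ratio of 10 and an illustrative f of 0.1, R is 5. Doubling B raises R only to about 6.7, concealing most of the change. Diluting IV.3 would sacrifice saturation of A, whereas blocking sends f toward zero and restores B/A.

Accordingly, treat ice-cold cells in azide buffer with validated Fc block, then aglycosylated 2B6 N297Q at 10 µg/mL for about 15 minutes. Stain with IV.3 without an intervening wash. Leave this block out of the FcγRIIb tube. Calculate B/A from background-corrected counts and divide follow-up by baseline.

Laboratories disagree about how much f matters, so test it locally. Blocking should nearly abolish the B-cell signal without lowering the monocyte signal.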